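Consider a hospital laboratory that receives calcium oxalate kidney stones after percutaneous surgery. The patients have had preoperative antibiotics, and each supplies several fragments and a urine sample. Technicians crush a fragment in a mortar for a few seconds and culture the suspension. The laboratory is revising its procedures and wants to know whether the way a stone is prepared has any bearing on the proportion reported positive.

Preparation can decide whether a stone tests positive at all. When 10 µL is plated from 1 mL, the smallest observable count is 100 colony-forming units (CFU) per mL, and many colonized stones lie close to that limit. Heavily colonized stones usually grow however they are crushed. Lightly colonized ones may not, probably because their organisms remain inside unbroken grit. A single brief bead-beating cycle is therefore preferred, since improved release appears to outweigh cell damage. Cursory grinding may overlook something like one positive stone in four.

To measure the difference locally, take two portions of matching mass from each stone, assign them at random, and give each 1 mL of sterile buffer. Grind one as usual. Beat the other with metal beads in a reinforced tube for 15 seconds at about 8,000 rpm, or for the shortest time that reduces spare fragments to slurry. Carry blanks through both procedures.

Plate 10 µL of each suspension on both blood and MacConkey agar, and hold the plates at 37°C in 5% carbon dioxide for 48–72 hours. Identify even lone colonies. CFU/mL equals the colony count times 100.

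Among n stones, let b be the number positive only by beating and c the number positive only by grinding. The gain is (b − c)/n, and the appropriate test is the exact McNemar test. If c is zero, the two-sided P value is 2 × 0.5^b, so six such stones reach significance. Overall agreement is a poor guide because it can be high while every miss falls on one side. Check whether the heavier portion explains any disagreements, and compare extra isolates with the blanks and urine cultures.

The expected gain is provisional, and longer grinding might reduce it. Neither procedure recovers anaerobes under these conditions, and it is unknown whether the added detections predict postoperative infection.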